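Read the stain hastily, and you would say that a pulse of dihydroartemisinin pushes young malaria parasites into sexual development. More can show the early marker Pfs16, yet days later there are no extra sexual forms. Possibly the drug switches on a few genes and nothing follows. Any sign that appears partway through a process can exaggerate how often it finishes.

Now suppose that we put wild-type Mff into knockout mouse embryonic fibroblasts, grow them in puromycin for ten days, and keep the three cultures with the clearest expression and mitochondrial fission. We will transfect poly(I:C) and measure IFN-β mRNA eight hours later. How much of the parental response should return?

Expression and fission are our Pfs16, and interferon is our finished parasite. We have picked cultures without asking whether their Mff can signal, so we may overrate them, then blame a poor response on the knockout clone.

Analogy won't give you the next fact: expect IFN-β near the knockout level. The probable reason is that stable Mff becomes excessively phosphorylated at its AMPK site, serine 146, favouring fission over signalling. So express wild-type Mff transiently and stimulate after about a day, or make the stable line with non-phosphorylatable S146A. Validate a wild-type add-back by comparing phosphorylated to total Mff against parental cells, and confirm that IFN-β exceeds the empty-vector knockout.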